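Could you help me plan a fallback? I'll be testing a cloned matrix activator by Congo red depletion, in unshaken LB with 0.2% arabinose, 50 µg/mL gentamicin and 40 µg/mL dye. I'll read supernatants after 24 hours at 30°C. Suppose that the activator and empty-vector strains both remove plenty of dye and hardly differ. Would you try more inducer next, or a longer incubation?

Both changes assume that the whole signal comes from your product. When a readout responds to several processes, an unrelated one can lift every sample and bury the difference you want. Sodium channel recordings offer an example: the biggest current in a sweep can suggest a brief, specialised current even in cells lacking it, because a slower one flows too, probably through reopening channels.

In your tubes, the shared background could be dye that was never bound. Gentamicin can precipitate Congo red, which then pellets as though attached to matrix. The vector strain would look productive, less dye would remain to reveal a difference, and you might abandon a working activator.

I'd change the medium first, preferably before the initial run. Keep gentamicin overnight, pellet and resuspend in LB without it, and inoculate at OD600 0.05 with your present arabinose and dye. Should the strains still look alike, compare endpoint colony counts with and without antibiotic, since plasmid loss also shrinks effects. If loss is substantial, shorten the incubation or integrate the construct, so that all dye cultures and controls can stay free of gentamicin.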